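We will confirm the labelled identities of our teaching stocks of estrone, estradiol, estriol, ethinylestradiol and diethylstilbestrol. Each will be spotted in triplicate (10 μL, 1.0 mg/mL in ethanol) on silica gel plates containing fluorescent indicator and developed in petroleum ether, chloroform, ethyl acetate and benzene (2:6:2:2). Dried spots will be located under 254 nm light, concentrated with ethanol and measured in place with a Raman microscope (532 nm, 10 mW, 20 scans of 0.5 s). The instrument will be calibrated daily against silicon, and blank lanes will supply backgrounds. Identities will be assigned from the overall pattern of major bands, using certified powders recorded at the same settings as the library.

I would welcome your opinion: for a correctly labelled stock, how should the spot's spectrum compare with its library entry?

The main difference between spot and library is that one has been dissolved and dried on silica, while the other is a crystalline powder. Hydrogen bonding to silica, or a change of crystal form, can shift and broaden bands. To spoil identification, though, it would have to rearrange the overall pattern. Most strong bands come from aromatic and skeletal vibrations, which should move by only a few wavenumbers, as a rough estimate. Hydroxyl-related modes, estrone's carbonyl and the low-frequency lattice modes may change more, but your assignment doesn't depend on their exact positions.

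I also considered whether the plate could swamp the signal. Each spot holds 10 μg, which you then concentrate, so a focused beam should find ample material. Silica scatters weakly, the indicator is designed for ultraviolet excitation, and your blank lanes cover the remaining background. Diethylstilbestrol can isomerise and cyclise under ultraviolet light, but a brief look to mark the spots should leave most of it intact. Prolonged exposure or visible yellowing would be a reason to respot.

A correctly labelled stock should therefore closely match its library entry in the positions and general pattern of its major bands, probably with weaker signal, slight broadening and some differences in relative height. Ethinylestradiol should show its alkyne stretch near 2110 cm⁻¹, estrone its weaker carbonyl band at roughly 1700–1740 cm⁻¹, and diethylstilbestrol very strong bands around 1600–1640 cm⁻¹. Estradiol and estriol will look most alike, so compare their whole fingerprint regions, with estriol's much lower mobility on the plate as support. Your powder library is suitable as planned.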